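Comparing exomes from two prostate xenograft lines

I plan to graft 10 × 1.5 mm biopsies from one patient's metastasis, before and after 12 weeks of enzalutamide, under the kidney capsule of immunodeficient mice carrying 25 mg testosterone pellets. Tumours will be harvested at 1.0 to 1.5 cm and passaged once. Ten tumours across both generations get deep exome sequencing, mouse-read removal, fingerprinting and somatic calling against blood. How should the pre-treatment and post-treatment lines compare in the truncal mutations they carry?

Truncal mutations arose before the cancer's subclones diverged, so cells in both biopsies should carry them. Twelve weeks of enzalutamide can change which descendants prosper, but it does not change their ancestry.

If your comparison misled you despite clean controls, I would look first at engraftment, since fingerprinting and mouse-read removal cannot tell whether a graft represents the whole biopsy. A small core, growth under testosterone and passage could easily favour one subclone. However, that subclone would still carry the trunk. Losing a truncal mutation would require deletion of the mutant allele, which may happen occasionally but is unlikely to affect many sites.

Another possibility is outgrowth of the patient's EBV-transformed B cells, which would be human and match the fingerprint. This does occur in prostate xenografts, but your somatic calls would expose it through wholesale absence of the cancer's mutations. Keratin and human CD45 staining would settle any suspect graft.

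You should therefore expect both lines to share essentially all truncal mutations, including early drivers, across both generations. Allele fractions should be near 50% for heterozygous diploid sites and near 100% where the normal allele is lost. Check any apparent absence against raw reads, coverage and local copy number. Differences should lie mainly in subclonal mutations and copy number, possibly including AR. I would not attribute those to enzalutamide from the grafts alone, because sampling and engraftment can make a branch mutation look clonal in one line.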